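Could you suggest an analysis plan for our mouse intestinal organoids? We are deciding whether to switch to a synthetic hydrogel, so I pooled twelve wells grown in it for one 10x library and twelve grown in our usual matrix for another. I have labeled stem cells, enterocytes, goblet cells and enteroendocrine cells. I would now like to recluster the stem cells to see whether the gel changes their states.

Keep all four lineages together for now, because stem cells alone cannot reveal a library-wide artifact. Compute the hydrogel-versus-matrix log2 fold change in each, and note genes above 1 everywhere or below −1 everywhere. Spare coherent pathways, and drop the unrelated hits from the stem cells' variable features before PCA.

Also drop Cmss1 and Cdk8, along with Gm42418, Malat1 and your routine exclusions. That innocent-looking pair can climb across one library and mimic a gel-specific state. This rests on observation only, so cluster both ways, and confirm with replicate libraries before switching.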